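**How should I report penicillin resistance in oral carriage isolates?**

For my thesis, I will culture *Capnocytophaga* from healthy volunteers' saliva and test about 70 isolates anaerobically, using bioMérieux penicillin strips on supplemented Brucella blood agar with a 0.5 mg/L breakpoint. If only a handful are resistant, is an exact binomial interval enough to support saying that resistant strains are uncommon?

**Best answer:** No, because that interval ignores measurement bias. Strips miss about half the penicillin resistance that agar dilution finds across mixed rare, fastidious anaerobes and *Capnocytophaga*. You should expect a gap in your genus, though its size in your carriage isolates may differ, so don't just double your count. Retest every strip-susceptible isolate by agar dilution at the same breakpoint. Rechecking only the resistant handful cannot reveal misses. Describe the strip rate as a probable underestimate, and rest your thesis claim on the retested rate, stating the method.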